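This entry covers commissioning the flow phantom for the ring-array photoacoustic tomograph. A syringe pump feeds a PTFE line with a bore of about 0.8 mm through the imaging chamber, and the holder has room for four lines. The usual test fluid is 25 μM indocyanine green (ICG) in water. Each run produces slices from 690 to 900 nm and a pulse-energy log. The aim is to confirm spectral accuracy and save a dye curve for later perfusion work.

Do not judge the tomograph from ICG alone. The dye adsorbs from water onto PTFE, where it seems to aggregate. The usual signs are a ring, a peak displaced from 780 to around 800 nm, and bands closer in height. The energy log cannot correct these. Evidence for the shift's size is narrow, so check it under your flow conditions.

1. Make copper sulfate and nickel sulfate standards that match the dye's peak absorbance, because stable absorbers let you isolate instrument error. As a guide, about 100 mM copper sulfate has an optical density of 1 per centimeter at 810 nm. Record cuvette spectra of all three solutions.
2. Run the standards, dye and water together in identical, comparably illuminated lines, so that only the contents differ.
3. View the slices before placing any regions, since averaging hides the most telling sign. An ICG ring among filled sulfate discs indicates dye on the wall. Rings in every absorber suggest a bandwidth or reconstruction problem.
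4. Segment each entire line, including the wall, and subtract background to get the mean S(λ). Sampling only the middle omits bound dye, yet can still pick up blurred wall signal.
5. Compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance. This removes the spectral response shared by the lines.
6. Compare calibrated nickel with its cuvette curve, because copper is forced to agree. If nickel passes and ICG fails, examine the dye and line without altering the wavelength scale.
7. Flush the dye line with water and image it again, as lingering signal can expose retained ICG.
8. Never save a ringed, shifted result as a reference for free or circulating dye. Test other tubing or a serum-like fluid, neither of which is guaranteed to work. Require a filled lumen and agreement with that fluid's own cuvette spectrum, because albumin binding also gives a peak near 800 nm.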